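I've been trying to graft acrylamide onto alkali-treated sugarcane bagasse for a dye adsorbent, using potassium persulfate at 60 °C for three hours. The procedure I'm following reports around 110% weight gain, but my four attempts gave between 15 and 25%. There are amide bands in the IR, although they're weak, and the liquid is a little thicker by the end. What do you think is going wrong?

My best bet is oxygen inhibition. Weak amide bands and only slight thickening suggest that little polymer is forming anywhere. Bubble nitrogen through the slurry for 20 to 30 minutes, keep it blanketed throughout, and check that the liquid itself reaches 60 °C. Use freshly dissolved persulfate from a good bottle, since tired initiator looks much the same.

Next comes residual lignin, which consumes radicals and often survives alkali treatment. If your bagasse is still tan or brown, bleach it with alkaline peroxide or acidified chlorite in a hood, then wash thoroughly to neutral.

The third possibility is polymer forming in solution instead of on the fibre. Give the bagasse 10 to 15 minutes with the warm persulfate before adding acrylamide, and use less water. Drying after alkali treatment can also close the pores and hide grafting sites. If your bagasse goes in dry, try stirring it in the reaction water for 24 hours at room temperature before purging, with an unsoaked portion alongside to see whether it helps.

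To separate these, drip some spent liquid into excess methanol. A heavy precipitate points to homopolymer, while very little suggests inhibition. Then run bagasse and cotton side by side under nitrogen. If only the cotton grafts well, blame the pretreatment or drying. Handle the liquids as toxic, since they contain unreacted acrylamide.

Also run a blank without monomer, because bagasse can lose mass and hide real grafting. If gains stay low, switch to ceric ammonium nitrate, around 5 mM in dilute nitric acid at 30 to 40 °C, on bleached fibre.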